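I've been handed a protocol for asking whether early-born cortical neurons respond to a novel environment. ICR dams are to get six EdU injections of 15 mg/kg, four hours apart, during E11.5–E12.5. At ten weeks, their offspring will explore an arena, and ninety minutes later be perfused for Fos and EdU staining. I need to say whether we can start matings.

The labeling reads like a preliminary, yet it means repeatedly treating a mother whose young must later be well enough for behavioral work. Whenever dosing is packed tightly to avoid gaps, the animals' tolerance may run out before the gaps close, and I need to know that tolerance for the exact stage.

For this strain and day, six such injections leave almost no pups, because they are stillborn or abandoned. I couldn't have deduced that, as the cause is unknown and the same regimen is tolerated fairly well a day earlier. We would have virtually no mice to put in the arena.

I'll approve matings only for a pilot with a schedule that the litters can survive: four injections, six hours apart, still at 15 mg/kg. That should label about five times as densely as one pulse, which I'll check in newborns against a single-injection litter. I needn't catch every neuron to ask what fraction of labeled ones express Fos. I'll log stillbirths and abandonment through nursing, and book the arena once I know the yield.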